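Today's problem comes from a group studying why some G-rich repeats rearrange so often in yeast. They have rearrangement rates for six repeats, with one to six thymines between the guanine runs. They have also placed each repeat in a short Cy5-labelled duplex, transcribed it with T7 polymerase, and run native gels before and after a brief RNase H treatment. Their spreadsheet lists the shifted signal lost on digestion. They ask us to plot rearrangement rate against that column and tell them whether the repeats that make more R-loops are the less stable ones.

Recalculate the yields from the undigested lanes before you plot anything. When the displaced strand folds into a stable G-quadruplex, an R-loop can partly withstand RNase H, and the spreadsheet scores every survivor as nothing. Protection tends to be greatest with one-nucleotide loops. The error therefore follows the very feature they varied, and it could flatten or even reverse your correlation.

You should expect two shifted bands. The faster R-loop contains a DNA quadruplex and is the usual survivor. The slower contains a quadruplex built from both DNA and RNA.

To see them properly, quench with about 10 mM EDTA and 0.08% SDS, and don't heat. The detergent stops bound polymerase from dragging material upward. Run a 10% native gel at 4 °C for about an hour, and excite Cy5 directly.

How do we know these are R-loops? Beside untranscribed DNA and the ordinary reaction, load three controls. First, replace GTP with 1 mM ITP and 4 mM GMP, which should abolish both bands. Second, use 7-deaza-GTP with GMP, which should abolish only the slower. Third, make a quadruplex-only marker by cooling DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It should sit just above duplex. Anything that matches it or persists with ITP needs more evidence before you count it. These tests are indirect, so settle disagreements by looking for labelled RNA in the band.

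Now add the two undigested bands, divide by the lane's total DNA signal, and multiply by 100. That goes on your horizontal axis. Record each species and the transcription time too.

Measure resistance separately. Stop 20 µL with about 1 µM competitor promoter DNA, digest with 2.5 U for five minutes at 25 °C, and divide the faster band's lane fraction afterwards by its fraction before. Not every laboratory sees protection, and warmer digestion can erase it, so no universal correction exists. Check with time courses at 25 °C and 37 °C beside your marker.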